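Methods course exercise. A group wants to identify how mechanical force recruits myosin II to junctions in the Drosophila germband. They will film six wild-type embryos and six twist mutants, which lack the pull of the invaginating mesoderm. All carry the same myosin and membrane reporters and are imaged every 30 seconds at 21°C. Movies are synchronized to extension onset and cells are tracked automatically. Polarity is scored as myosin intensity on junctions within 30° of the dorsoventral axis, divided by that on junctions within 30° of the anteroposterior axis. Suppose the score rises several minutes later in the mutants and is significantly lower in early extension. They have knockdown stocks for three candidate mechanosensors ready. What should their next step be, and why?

The score compares myosin on two sets of junctions, chosen by their angle to the embryo's axes. It rises late in twist mutants, which lack a dorsoventral pull. The tempting reading is that force recruits myosin, making the three knockdowns the next experiment.

Were those knockdowns to lead nowhere despite being done properly, I would look back at whether recruitment had ever differed. The invaginating mesoderm stretches ectodermal cells and rotates their junctions toward the dorsoventral axis. It therefore changes which junctions enter each bin. Patterning can enrich myosin on contacts between anterior and posterior neighbors in both genotypes, but in the mutant those contacts may remain more oblique, with some falling outside the 30° window. The score could then differ even if every corresponding junction carried the same myosin, although results are mixed across labs on whether the pull only realigns junctions or also recruits myosin.

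This seems a substantial risk, because the manipulation acts directly on the geometry used to define the measurement, and does so just when the difference appears. Later alignment during intercalation could produce the apparent catching up. The size and even the direction of the bias depend on the actual junction angles, but more embryos would not remove it.

Several other concerns carry less weight. Reporters and temperature are matched, and a ratio cancels overall brightness. Thirty-second sampling easily resolves a delay of minutes. Six embryos per group is reasonable if embryos are the statistical units. Synchronization could matter, but slower extension in the mutant would tend to place its onset later, making polarization look earlier. Uninvaginated ventral cells could dilute the mutant score, which is avoidable when selecting cells.

The group should hold the knockdowns and reanalyze the existing movies without fixed angular bins. Using matched ectodermal cells, they should classify junctions once by which neighbors they separate, then follow myosin per unit length on those same junctions however they rotate. If the mutant still recruits myosin late, the mechanosensor experiments have a phenotype to explain. If the gap disappears, the pull was changing alignment, and these movies give no support for force-dependent recruitment. I am confident this should come first, and think it somewhat more likely than not that much of the delay will vanish.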